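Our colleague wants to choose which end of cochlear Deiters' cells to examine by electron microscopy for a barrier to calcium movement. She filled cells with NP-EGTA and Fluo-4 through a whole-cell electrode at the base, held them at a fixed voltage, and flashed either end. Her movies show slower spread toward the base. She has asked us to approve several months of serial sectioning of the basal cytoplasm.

Repeat the speed measurement in intact, ester-loaded cells before cutting any sections. The case for a basal barrier rests on slow movement toward the very place where the electrode sat. NP-EGTA is a chelator, and its continual delivery probably soaks up approaching calcium. Patching alone can make one direction look about twice as fast as the other, however well concentrations are controlled. Moving the electrode to mid-cell would leave the suspected sink in the path.

She should incubate the tissue for 40 minutes at 37°C in DMEM with 20 µM each of NP-EGTA AM and Fluo-4 AM, plus 250 µM sulfinpyrazone. After three L-15 rinses, she should immediately flash unpatched cells at room temperature and fit distance against half-rise time for each direction, using responses of similar size from the same batch.

If basal slowing persists, the microscopy has a reasonable target. If it disappears, these movies do not justify the sectioning, although a small real difference could remain. The sink mechanism is unproven, but this check is informative either way.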